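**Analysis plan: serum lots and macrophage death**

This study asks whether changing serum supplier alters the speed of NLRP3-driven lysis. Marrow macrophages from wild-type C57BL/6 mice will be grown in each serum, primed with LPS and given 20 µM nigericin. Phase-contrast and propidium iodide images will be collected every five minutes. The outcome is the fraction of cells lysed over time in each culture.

The usual first choice is to count cells that swell and admit propidium iodide, and we will do that. Shape can mislead when macrophages lack functional gasdermin D, because nigericin may swell them, probably osmotically, despite active apoptotic caspases. Evidence across laboratories is mixed, but such cells would warrant checking against 5 mM ATP and timing caspase reporter onset against dye entry.

Our cells are all wild type, so swelling with permeabilization is the expected pyroptosis. We will retain nigericin, spot-check that both features coincide, and compare lysis curves using mice as replicates.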